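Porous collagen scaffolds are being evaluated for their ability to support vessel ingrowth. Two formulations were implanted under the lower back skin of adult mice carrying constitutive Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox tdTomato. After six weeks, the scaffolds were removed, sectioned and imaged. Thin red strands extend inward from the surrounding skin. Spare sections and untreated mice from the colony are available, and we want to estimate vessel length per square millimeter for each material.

A strand will count as a vessel only if it is tubular and stains for CD31. Tracing all red strands could add nerve ingrowth to the total, because this driver also recombines nearly all lumbar dorsal root ganglion neurons, whose axons supply skin. Nodose neurons are similarly affected, whereas sympathetic stellate neurons are not. Passing promoter activity during development probably explains the lasting label.

1. We will stain spare sections for CD31 and the axonal marker beta-III tubulin. Confirmed vessel length divided by scaffold area will be the primary outcome. Red axons and isolated cells, which may be macrophages, will be excluded.
2. We will section lumbar ganglia, including those serving the implant site, from several untreated adults. After NeuN and CD31 staining, we will calculate the percentage of neurons that are red, using vessels and reporter-negative littermates as positive and negative controls.
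3. If future live imaging requires dark sensory axons, we will consider Tie2-Cre, which spares dorsal root ganglion neurons but still labels blood cells.

Axonal labeling with this reporter is likely but unproven, and the first step will test it directly.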